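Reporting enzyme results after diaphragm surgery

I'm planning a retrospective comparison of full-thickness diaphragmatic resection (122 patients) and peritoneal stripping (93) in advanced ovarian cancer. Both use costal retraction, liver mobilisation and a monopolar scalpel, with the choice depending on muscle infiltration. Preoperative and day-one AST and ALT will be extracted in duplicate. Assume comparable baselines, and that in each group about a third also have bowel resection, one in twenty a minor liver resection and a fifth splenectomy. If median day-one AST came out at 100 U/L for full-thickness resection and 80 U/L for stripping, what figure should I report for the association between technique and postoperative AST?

If the reported association proved misleading despite matching duplicate extractions and comparable baselines, the cause would probably lie in the operation itself. Those checks establish that the values were copied correctly and that the groups started alike, but cannot show what released the enzyme.

Liver resection is the first candidate, since it can raise day-one AST by hundreds of units per litre. To create a 20 U/L gap between medians, however, it would have to be both fairly common and unevenly distributed. Here it involves about six patients in one group and five in the other. Even if all of them had extreme values, each group's median would move only to about the 53rd percentile of its remaining patients. That is a small shift in the same direction in both groups. Bowel resection and splenectomy are also balanced, so neither is a likely explanation.

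The other unseen step is the choice of technique. Muscle infiltration determines who has a resection, and deeper disease may require longer liver retraction, while cut and cauterised diaphragm can itself release AST. These could plausibly account for much of a gap this modest. They would explain the association without making it false, and would mislead only if it were presented as liver injury caused by the technique. The ALT results will help here, since a parallel rise would favour a hepatic source.

The figure to report is a median day-one AST 20 U/L higher after full-thickness resection than after stripping, at 100 versus 80 U/L, equivalent to a ratio of medians of 1.25. It should be described as an unadjusted association, with a confidence interval calculated from the patient-level values. The patients who had minor liver resections can remain in the analysis.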